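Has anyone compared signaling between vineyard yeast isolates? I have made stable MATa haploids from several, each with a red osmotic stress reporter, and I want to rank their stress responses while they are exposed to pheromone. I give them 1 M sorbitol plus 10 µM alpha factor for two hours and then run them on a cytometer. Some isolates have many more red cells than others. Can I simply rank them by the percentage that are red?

Red events come both from living cells making reporter and from dead cells fluorescing spuriously, so your ranking could reflect mortality. Sorbitol plus that much pheromone can kill about a third of laboratory yeast, whereas 0.75 M KCl with pheromone kills nearer one in twenty. Try KCl first, but don't assume those figures hold for vineyard isolates. For each isolate, stain the combined treatment with 0.01% methylene blue and count the blue fraction. Then exclude dead cells using a marker independent of your reporter, report that fraction, and rank the survivors' responses.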